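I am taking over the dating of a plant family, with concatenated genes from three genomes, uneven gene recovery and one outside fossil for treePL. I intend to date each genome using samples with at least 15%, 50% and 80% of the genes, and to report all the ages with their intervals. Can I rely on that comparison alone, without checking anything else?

For showing whether those cutoffs move my age, yes. It targets a real effect: there is a family in which, under this dating setup, going from about 50% to 80% cuts the mitochondrial crown age by roughly 30% and leaves the backbone nearly intact.

For showing that the age is stable overall, no. All three runs share an alignment method and dating setup. In that same family, nuclear and plastid crowns can come out some 60–75% older under a revised pipeline. Codon-aware alignment might be responsible, but so might gene choice, smoothing or calibration bounds.

So I need two more comparisons. I'll align a small gene set with and without codon awareness, retaining the taxa that define the crown and calibration, then fit branch lengths to one topology and date both alike. Agreement lets me keep one alignment. A gap wider than my bootstrap interval means inspecting both and trying them on the full data. I'll also vary smoothing and bounds on one tree.

I'm scheduling both alongside the filter runs and will report the spread from whichever choices matter.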